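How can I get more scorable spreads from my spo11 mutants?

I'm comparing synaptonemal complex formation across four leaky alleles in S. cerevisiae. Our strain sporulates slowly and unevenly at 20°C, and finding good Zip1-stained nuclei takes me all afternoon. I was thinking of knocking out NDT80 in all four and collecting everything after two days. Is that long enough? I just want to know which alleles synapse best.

Keep NDT80, because that wait can change the answer. During prolonged arrest, some very weak alleles achieve synapsis in most nuclei, probably by continuing to make breaks, while others stay defective. Your apparent winner might simply benefit most from waiting.

Find each strain's prophase peak with a pilot time course at 20°C, and spread cells then. Add a Red1 antibody to identify nuclei at the right stage, count at least 100 positives, and compare the proportions containing two or more Zip1 lines. The extra afternoons of scanning are worth it.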